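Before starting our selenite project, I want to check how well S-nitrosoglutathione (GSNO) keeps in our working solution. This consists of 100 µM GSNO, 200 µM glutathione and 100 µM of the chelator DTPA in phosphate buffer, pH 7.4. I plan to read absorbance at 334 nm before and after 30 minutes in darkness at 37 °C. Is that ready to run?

With only two readings, you are trusting that nothing else develops colour between them. Any new absorber at your wavelength would be counted as surviving starting material.

GSNO assays do suffer from this when selenite and a thiol are both present. Secondary products raise the absorbance after the GSNO has gone, so a finished reaction can look half finished. But those products need selenite to form, and your solution contains none. Glutathione and its disulfide absorb negligibly at 334 nm.

Go ahead as planned. Blank against buffer, take your two readings, and divide the fall by the starting absorbance to get the fraction lost.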